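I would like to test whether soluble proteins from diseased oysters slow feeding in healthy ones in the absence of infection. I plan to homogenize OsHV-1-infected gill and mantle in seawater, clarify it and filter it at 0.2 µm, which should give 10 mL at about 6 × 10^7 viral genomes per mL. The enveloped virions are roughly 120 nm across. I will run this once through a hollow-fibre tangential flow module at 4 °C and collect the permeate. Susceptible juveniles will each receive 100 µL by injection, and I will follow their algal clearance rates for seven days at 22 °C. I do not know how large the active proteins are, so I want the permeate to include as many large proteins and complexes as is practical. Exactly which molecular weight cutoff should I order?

My first instinct is to take the most open ultrafiltration fibre, 750 or 1,000 kDa, since its nominal pores are a few tens of nanometres across and the virions are 120 nm. But the experiment needs no infection, so I should ask how much leakage it can tolerate.

Each unfiltered dose would hold 6 × 10^7 genomes per mL × 0.1 mL = 6 × 10^6 genomes. Even with an illustrative four-log removal, 6 × 10^6 ÷ 10^4 = 600 would remain. Not every genome is infectious, but injection bypasses the surface barriers, and seven days at 22 °C gives OsHV-1 ample opportunity to multiply in susceptible juveniles. A small leak could therefore mimic the protein effect.

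Can I rule out that leak from size? No, because a cutoff describes typical retention rather than the largest pores, and open membranes risk having a tail of much wider ones. The 0.2 µm filter will pass many virions, and working at 4 °C preserves them. With one pass, this membrane is the only real barrier.

Would 100 kDa be better, then? It would retain virus more securely, but it would also hold back many of the large proteins I want, especially once homogenate fouls it. At 500 kDa I would recover more complexes, but with less margin against virus. The errors are unequal: losing some protein weakens the signal, whereas leaked virus can amplify itself and create a false one.

I would order 300 kDa, in a low-binding modified polyethersulfone module with a hold-up volume small enough for 10 mL. I expect most small and medium proteins to pass, with partial recovery approaching the cutoff and loss of larger complexes, so a negative result would not exclude those. I am moderately confident in this compromise, but the rating cannot guarantee a noninfectious permeate. I would therefore integrity-test the module, and run OsHV-1 qPCR on spare recipients around days two to three and on the experimental animals at death or day seven, crediting slower feeding to soluble factors only if there is no sign of replication.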